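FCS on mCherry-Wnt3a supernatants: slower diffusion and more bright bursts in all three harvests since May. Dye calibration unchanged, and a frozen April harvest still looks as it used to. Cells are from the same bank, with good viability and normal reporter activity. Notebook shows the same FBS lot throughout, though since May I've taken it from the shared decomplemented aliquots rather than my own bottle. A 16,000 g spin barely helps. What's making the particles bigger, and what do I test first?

My best bet is the decomplemented serum. Heating at 56 °C appears to damage afamin, the serum carrier that holds lipidated Wnt3a in a small complex, leaving mostly larger Wnt assemblies. Extra bright bursts suggest several mCherry-Wnt3a molecules per particle, and such complexes can remain active and be far too small to pellet at 16,000 g. Your April sample argues against the instrument.

1. Test the serum first. Split one culture into unheated FBS, the shared aliquots, and your own FBS heated for 30 minutes at 56 °C. If you can get purified afamin, add it to a second heated-serum culture, where rescue would implicate the carrier. Harvest together after your usual interval. If both heated sera give slow diffusion, heating is responsible. If only the shared one does, suspect overheating or repeated thawing.
2. While those grow, measure each medium without cells, since serum particles can fluoresce. Also mix April supernatant with each serum for a few hours at 37 °C. New bursts above those blanks would show that the effect can occur after secretion.
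3. If all the cultures look alike, compare a harvest fresh and after freezing, since your April reference was frozen. Then try 100,000 g for an hour to check for vesicles or large aggregates.

Record many short traces and compare burst frequency and brightness per particle, because a few bursts can dominate an averaged curve. Expect some bursts even with unheated serum, as large assemblies are normal there too. If unheated serum restores the April behavior, reserve a bottle and remake the affected harvests, as spinning is unlikely to rescue them.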